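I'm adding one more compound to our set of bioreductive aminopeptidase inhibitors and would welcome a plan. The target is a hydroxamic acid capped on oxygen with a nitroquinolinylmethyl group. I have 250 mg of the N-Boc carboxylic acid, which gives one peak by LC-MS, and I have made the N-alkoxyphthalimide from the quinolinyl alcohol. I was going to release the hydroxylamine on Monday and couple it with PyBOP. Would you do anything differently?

A snap judgment that all nitroheteroaryl hydroxylamines are unusable would have you discard a perfectly good intermediate. The one that forces a new route is the 1-methyl-2-nitroimidazol-5-ylmethyl reagent. Because it is unstable, that group goes on by alkylating a protected hydroxamic acid with the chloride and sodium hydride in cold DMF. Yours is the nitroquinolinylmethyl reagent, which couples normally, so keep Monday's plan.

Cleave the phthalimide with hydrazine in the hood, filter off the phthalhydrazide, and wash out residual hydrazine so that it cannot compete for your activated acid. Check the hydroxylamine by NMR.

For a first small portion, try 1.1 equivalents of PyBOP, 3 of triethylamine and 1.2 of the hydroxylamine in THF at room temperature. Follow the loss of acid by LC-MS, then work up and purify. Couplings of this kind generally return around 60–90%.

Once that works on your scaffold, process the remainder and take off the Boc group with TFA. Purify by reversed-phase HPLC, making sure that no uncapped inhibitor accompanies the product into your assays.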